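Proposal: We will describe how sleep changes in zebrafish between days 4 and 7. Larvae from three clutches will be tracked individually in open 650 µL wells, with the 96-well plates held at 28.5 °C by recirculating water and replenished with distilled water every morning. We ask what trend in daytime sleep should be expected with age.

Review: Temperature drift would be the usual concern in a long recording, but the water bath deals with it.

My concern is that time in the apparatus increases along with age, and the apparatus isn't constant. A small exposed solution concentrates as it evaporates and is abruptly diluted at each replenishment. Your oldest larvae will therefore have endured the most salt swings. These may explain why behavior reportedly holds up less well in refilled plates. You could see daytime sleep rise, by an unpredictable amount, and wrongly credit development.

Please seal the plates, which larvae of these ages tolerate despite the apparent threat to their oxygen. Fill to rim level on the evening of day 4, dry the rims, and press optical qPCR film around each well. Calibrate movement detection through the film and leave it undisturbed to the end. Budget for extra larvae, and state that wells with leaks, or with bubbles that could interfere with tracking, will be excluded.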